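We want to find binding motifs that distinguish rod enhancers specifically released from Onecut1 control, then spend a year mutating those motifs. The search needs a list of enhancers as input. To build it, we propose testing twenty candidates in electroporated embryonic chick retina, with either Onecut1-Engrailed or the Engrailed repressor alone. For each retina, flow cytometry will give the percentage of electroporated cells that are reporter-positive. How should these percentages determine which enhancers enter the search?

Enhancers from unrelated cell types can rise by the same amount under this fusion. Several photoreceptor enhancers gain about 2- to 4-fold in chick retina, and so does bipolar-cell Chx10. A list of all significant increases can therefore fill up with enhancers whose response has no special link to rods, and the motif search would inherit that mistake.

It follows that entry to the list must depend on how unrelated enhancers behave in the same experiment. A vector without an enhancer cannot stand in for them, as it remains essentially off with either effector.

First, add three references from different non-photoreceptor cell types, so that one unresponsive choice cannot hide the rise. Build them in the candidates' backbone, and choose ones with countable signal at harvest to keep ratios stable.

Second, electroporate every reporter with a constitutive marker and each effector in turn, using replicate retinas. Culture for three days and score the marked cells.

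Third, calculate each fold change as the mean percentage with fusion divided by the mean percentage with repressor alone.

Fourth, inspect the references. If all are flat, admit candidates by the ordinary comparison. If they disagree, there is no common yardstick, so use an independent knockdown to see whether key candidates rise from losing Onecut1 before investing in them.

Fifth, if the references rise together, the first thing to try is R = candidate fold change / geometric mean of reference fold changes. Bootstrap the retinas in all groups to get a confidence interval. An interval wholly above 1 establishes a greater rise, and points to specificity as long as the references represent a background the candidate shares.

Finally, keep the undivided values, since the modest rise could be a real effect on differentiation. Put candidates that clearly outpace the references into the motif search, and hold those that merely match them on a separate, unresolved list.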